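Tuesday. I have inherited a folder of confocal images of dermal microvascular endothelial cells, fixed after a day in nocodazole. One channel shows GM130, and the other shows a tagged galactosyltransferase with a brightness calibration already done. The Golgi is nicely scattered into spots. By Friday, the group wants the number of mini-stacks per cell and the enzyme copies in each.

Both answers depend on what one spot contains. Nocodazole can leave stacks joined in twos, perhaps half of all spots in endothelial cells. If I simply count spots, my stack count could be a third low and my copies per stack 50% high. Watershed splitting may leave those pairs intact, so I need their lengths.

I'll draw masks on deconvolved GM130, leaving touching pairs whole, then record length and background-subtracted enzyme signal. Taking 0.6 μm per stack for now, I'll assign n = max(1, round(length/0.6 μm)), which switches from one to two near 0.9 μm. A cell's stack count is Σn, and its copies per stack are Σmolecules/Σn. Anything scoring above two gets inspected for crowding.

Could I just divide by 1.5? No, because labs differ on pairing, and I need our own fraction to report. I'll see whether long spots carry double the signal, and how far the answer moves with the threshold and unit length. I'll also request electron microscopy on a spare sample, since one large stack could pass for two.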